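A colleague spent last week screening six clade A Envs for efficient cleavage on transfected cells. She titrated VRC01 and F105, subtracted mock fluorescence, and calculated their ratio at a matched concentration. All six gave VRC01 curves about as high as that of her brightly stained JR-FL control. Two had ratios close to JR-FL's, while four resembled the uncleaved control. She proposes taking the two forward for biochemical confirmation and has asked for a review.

Look at the VRC01 signal by itself before trusting any ratio built on it. Here every candidate stains about as brightly as JR-FL, so her analysis stands.

That check matters because some cleaved Envs have a CD4 binding site shielded by the 197 glycan. They can give almost no signal with either VRC01 or F105, despite good expression and sensitivity to neutralization. Such clones have to be assessed by PGT151 and non-neutralizing binding, each normalized to 2G12 or PGT121. None of her six behaves that way, and rescreening them with a larger panel is unnecessary.

With the numerators strong and similar, the differences in her ratios reflect F105 exposure. The four low scorers display substantial uncleaved or open Env and can be set aside. The two high scorers keep that epitope hidden, as closed, cleaved trimers should.

She should proceed as proposed, immunoprecipitating plasma membrane Env from those two with a cleavage-independent antibody that binds them. Predominant gp120 with little gp160, beside the uncleaved control, would confirm her choice.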